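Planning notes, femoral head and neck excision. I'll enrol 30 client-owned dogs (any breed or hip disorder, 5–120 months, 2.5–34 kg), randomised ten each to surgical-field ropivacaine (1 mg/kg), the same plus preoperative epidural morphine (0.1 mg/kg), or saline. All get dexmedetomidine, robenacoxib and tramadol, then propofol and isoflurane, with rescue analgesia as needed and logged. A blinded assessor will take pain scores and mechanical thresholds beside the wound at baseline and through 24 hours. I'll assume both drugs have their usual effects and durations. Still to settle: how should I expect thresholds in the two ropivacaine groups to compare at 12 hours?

The comparison depends on which drugs are still acting at 12 hours. Ropivacaine in the surgical field usually gives roughly four to eight hours of analgesia, so little effect should remain in either group. Epidural morphine at 0.1 mg/kg takes effect within about an hour and, because it is hydrophilic and leaves the spinal fluid slowly, lasts roughly 12–24 hours. Even allowing an hour or two for surgery, it should still be working in most dogs.

The shared medication might fail to cancel if it pushed both groups to a ceiling. By 12 hours, however, dexmedetomidine has worn off, and tramadol contributes little because dogs form little of its opioid metabolite. Robenacoxib persists in inflamed tissue, but is unlikely to abolish pressure tenderness over a fresh ostectomy. There should be room for morphine to show an effect.

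Rescue analgesia is less likely to cancel. Dogs given ropivacaine alone will probably need more as the block fades, and a recent opioid dose would raise their thresholds. Erasing the difference would require many of them to be dosed within the few hours before testing. With an anti-inflammatory in every dog and rescue given at scattered times, narrowing is more likely, and the log will show its extent.

Body size and hip disorder also affect thresholds. Comparison with each dog's baseline removes much of this, though imperfectly, because the diseased hip is already tender to varying degrees. The remainder adds scatter without systematically favouring either randomised group.

Thresholds at 12 hours should therefore be higher, meaning less tenderness, with ropivacaine plus epidural morphine, while the ropivacaine-only group should have drifted towards the saline group. The difference may be modest and could miss significance with ten dogs each. It is best analysed with baseline adjustment, retaining rescued dogs and reporting the time since their last dose.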